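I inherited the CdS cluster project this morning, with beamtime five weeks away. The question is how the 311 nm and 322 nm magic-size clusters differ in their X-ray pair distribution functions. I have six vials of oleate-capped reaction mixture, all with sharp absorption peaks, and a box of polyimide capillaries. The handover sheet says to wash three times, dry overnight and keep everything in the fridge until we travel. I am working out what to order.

A powder PDF arises from atom pairs in everything that reaches the capillary, including whatever the workup creates. My sharp spectra only describe the unwashed liquid. Washing oleate clusters can convert some into regular quantum dots, and I could mistake their longer correlations for cluster structure.

So I am ordering phenylacetic acid and starting over from the cadmium precursor. Phenylacetate clusters should come through intact, although not every lab finds the same. I will retune the heating, grow each isomer and follow a test portion through every wash and drying. I want a stationary peak about 10 nm wide with no new red tail. I will also try an aprotic antisolvent, because alcohol may push things toward 311 nm.

The fridge instruction has to change too. The 322 nm powder can become the 311 nm form even at 15 °C, while 50 °C can drive the reverse. I could arrive with two identical samples. I will time that drift, choose drying, travel and measurement temperatures accordingly, and vacuum-dry at the last moment. After exposure, I will retake the spectra and check that sharp correlations fade by 10–20 Å.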